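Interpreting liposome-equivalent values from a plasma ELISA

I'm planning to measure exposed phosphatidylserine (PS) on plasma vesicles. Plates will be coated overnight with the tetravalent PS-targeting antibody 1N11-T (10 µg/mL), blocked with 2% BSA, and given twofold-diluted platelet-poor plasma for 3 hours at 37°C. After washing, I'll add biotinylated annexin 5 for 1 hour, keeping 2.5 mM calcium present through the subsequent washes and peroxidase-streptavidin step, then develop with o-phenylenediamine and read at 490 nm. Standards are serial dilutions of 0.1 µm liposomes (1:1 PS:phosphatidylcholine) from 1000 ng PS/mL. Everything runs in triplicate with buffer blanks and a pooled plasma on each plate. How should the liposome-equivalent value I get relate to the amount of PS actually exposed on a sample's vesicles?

The detail to notice is that both capture and detection depend on PS. That matters because vesicles can stick to plastic, which raises the question of whether the assay might simply count them.

For that to happen, PS-poor vesicles would have to remain on a BSA-blocked surface through the washes and then bind appreciable annexin 5. At 2.5 mM calcium, annexin binds strongly to PS-containing membranes and very poorly to neutral ones. A stray vesicle without exposed PS therefore contributes little, while one with exposed PS contributes the signal you want. Nonspecific sticking is unlikely to turn this into a measure of total vesicle abundance.

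Within the working range of the curve, your value should rise with the amount of exposed PS captured per millilitre of plasma. More PS-positive vesicles will raise it, as will more PS on each vesicle, until the surface is covered with annexin.

The number means that the sample gives the same signal as that concentration of your liposome PS, so it is a relative index without a one-to-one conversion to mass. Only about half of the standard's PS faces outward, and its 50% PS surface is richer than a natural vesicle's, which changes capture and annexin binding per lipid.

Subtract the blanks, interpolate, multiply by two for the dilution, and report ng/mL liposome equivalents, using the pooled plasma to check agreement between plates.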